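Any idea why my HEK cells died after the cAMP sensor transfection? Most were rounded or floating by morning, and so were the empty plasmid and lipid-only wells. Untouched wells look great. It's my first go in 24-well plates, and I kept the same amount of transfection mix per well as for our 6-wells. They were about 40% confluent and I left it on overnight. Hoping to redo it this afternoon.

They almost certainly got too much lipid. A 24-well has about a fifth of the area of a 6-well, so the same mix gave roughly five times the dose per cell, made worse by low confluence and overnight exposure. The dead lipid-only wells and healthy untouched wells point to the reagent, so there's no reason to blame your sensor.

For the repeat, use 500 ng DNA and 1 to 1.5 µl of a reagent like Lipofectamine 2000 or 3000 per well, in 50 µl total Opti-MEM. Include 1 µl P3000 if you use 3000. For another reagent, divide your working 6-well recipe by five. Let the complexes form for 10 to 15 minutes, then add them dropwise to 500 µl of complete medium without antibiotics. Make a master mix with 10% extra to avoid pipetting tiny volumes.

Go ahead this afternoon if you have healthy wells at 70 to 90% confluence, and check your untouched wells, which may be about ready. Otherwise, seed 100,000 to 150,000 cells per well and transfect tomorrow. If it has to be today, HEK cells also take well to reverse transfection, so you can add about 200,000 to 250,000 freshly split cells straight onto the complexes.

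Overnight exposure is usually fine at the right dose, but for already attached cells, changing the medium after four to six hours is cheap insurance. Pipette warm medium gently down the wall because HEKs lift easily. Poly-D-lysine coating helps, especially if you'll be adding drugs during the cAMP recording.

If you have spare wells, try 0.5, 1 and 1.5 µl of lipid alongside the same controls, and pick the lowest dose that gives good expression at 24 to 48 hours. Should the lipid-only wells still die, switch to fresh reagent and Opti-MEM.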